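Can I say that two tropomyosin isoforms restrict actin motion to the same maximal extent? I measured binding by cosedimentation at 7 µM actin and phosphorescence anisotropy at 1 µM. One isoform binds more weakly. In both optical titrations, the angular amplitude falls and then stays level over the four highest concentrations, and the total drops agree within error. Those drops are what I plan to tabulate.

Yes, report them as similar within your uncertainty. Different actin concentrations become a concern when you use Kd and Bmax from one to calculate occupancy at the other, as in a claim about effect per bound molecule. That calls for binding measurements on each isoform under the optical conditions.

You observed both plateaus directly, so no calculated occupancy enters your comparison. Average each isoform's plateau amplitudes, subtract that from the bare-actin amplitude, and give the difference between isoforms with a confidence interval from independent preparations. Your table needs no additional pelleting.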